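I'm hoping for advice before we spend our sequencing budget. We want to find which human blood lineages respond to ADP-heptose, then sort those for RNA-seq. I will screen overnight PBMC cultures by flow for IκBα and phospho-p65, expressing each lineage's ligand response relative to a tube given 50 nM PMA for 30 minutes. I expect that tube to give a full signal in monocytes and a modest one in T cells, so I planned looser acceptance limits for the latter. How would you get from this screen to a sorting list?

Change those control expectations first, since every sorting decision depends on them. Your PMA tube should activate virtually the whole T cell population, and the B cells too. Ionomycin is customary for eliciting cytokines, but protein kinase C can trigger this early pathway without it. Loose limits would let a failed assay pass as evidence that T cells ignore your ligand. Monocytes, meanwhile, lack a robust PMA response here, so dividing by it would inflate their scores.

1. For every donor, include vehicle, ligand, PMA and 100 ng/mL ultrapure LPS. Use PMA to validate lymphocytes and LPS to validate monocytes.
2. Prepare a parallel set primed for 16 hours with 1,000 U/mL IFN-γ, including a priming-only tube. Expect ADP-heptose to activate somewhat over half of unprimed B cells, while T cells and monocytes mostly need priming. In monocytes, priming works largely by inducing TIFA.
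3. Stimulate for half an hour in a 37°C water bath. Fix with ten volumes for 10 minutes at that temperature, permeabilize on ice in methanol-based buffer for half an hour, then block and stain.
4. Identify T cells by CD3 and B cells by CD20. The remaining HLA-DR-positive cells approximate monocytes.
5. Inspect the controls before the ligand tubes. Require IκBα loss with phospho-p65 gain against each lineage's matching vehicle. Complete shifts can overlap baseline, but a sizable separate peak of unmoved T cells calls for checking PMA, temperature and fixation.
6. List each lineage and priming condition that responds to ligand. Exclude a lineage only if its positive control worked and it stayed negative after priming. Confirm monocyte hits by cytokine secretion, since IFN-γ alone elevates their CD69.

These expectations come from limited donor sampling at one control dose and time. Run a small pilot to establish your own shift sizes before reserving the sorter.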